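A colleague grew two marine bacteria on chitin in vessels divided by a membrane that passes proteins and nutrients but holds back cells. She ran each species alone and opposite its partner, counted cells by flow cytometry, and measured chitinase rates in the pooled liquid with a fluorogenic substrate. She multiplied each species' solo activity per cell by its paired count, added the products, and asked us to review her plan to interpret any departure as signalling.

Measure how each species' activity depends on its density when grown alone, before interpreting any departure. Secreted enzyme can reach a plateau in a divided vessel just as in a flask. Her calculation would then expect too much from a species that gained cells and too little from one that lost them, and either error would resemble signalling.

She should use the same vessels, chitin loading and sampling time, obtaining final densities that bracket both solo and paired counts. For each species, she should fit rate = un/(K + n), where n is density, u the maximum rate and K the half-saturation density. Her original scaling stands only if a proportional fit describes that range adequately.

Provided blended supernatants give additive rates, the curves summed at paired counts give the expectation P. Summed at solo counts they give S, which she should show beside the simple total of measured solo rates. That total may predict equally well.

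Her report should give P − S for population change and observed minus P for apparent secretion change, with uncertainties. The remainder includes calibration error, so it cannot establish signalling by itself.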